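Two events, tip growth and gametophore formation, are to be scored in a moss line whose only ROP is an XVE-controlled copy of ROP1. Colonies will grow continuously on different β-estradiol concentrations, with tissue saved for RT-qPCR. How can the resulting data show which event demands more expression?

Each event appears once expression crosses its threshold, so two events separate only if a tested dose falls between their thresholds. These can lie twofold apart below 1 nM, although some lines need 1 µM for maximal output. Hence replace tenfold steps with 0, 0.02, 0.2, 0.4 and 0.9 nM plus 1 µM before judging rescue. Would flat low-dose RT-qPCR readings mean unchanged expression? Most likely they would conceal small increases. Try subdividing low intervals where phenotypes change, and sample 1 nM–1 µM if the last dose raises transcripts or rescue. Rank the events by the dose at which each first becomes visible.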